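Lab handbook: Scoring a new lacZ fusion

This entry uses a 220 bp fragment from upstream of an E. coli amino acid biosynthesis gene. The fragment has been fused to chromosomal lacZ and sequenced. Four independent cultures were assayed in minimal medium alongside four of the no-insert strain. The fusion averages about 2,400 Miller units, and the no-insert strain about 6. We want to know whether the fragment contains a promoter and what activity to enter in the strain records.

1. Compare the two readings first, because their ratio decides which control you need. Within a few-fold of the no-insert value, an insert's own effect on background can hide a weak promoter. Such cases need the same fragment with its −10 elements disabled by point mutations. This fusion reads 400 times the control, so the no-insert strain is adequate.

2. Check that the reactions were in the linear range. Active extracts turn yellow quickly, and overdeveloped reactions underestimate activity.

3. Subtract the no-insert mean as usual. The answer is still about 2,400 units, and moving the background by several units would change it by well under one percent.

4. Square the two standard errors, add them, and take the square root. This gives the standard error of the difference because the cultures are independent.

5. Record the fragment as active, along with the medium and growth phase, since expression depends on both. There is no need to build a mutant baseline, as it would not alter this call.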